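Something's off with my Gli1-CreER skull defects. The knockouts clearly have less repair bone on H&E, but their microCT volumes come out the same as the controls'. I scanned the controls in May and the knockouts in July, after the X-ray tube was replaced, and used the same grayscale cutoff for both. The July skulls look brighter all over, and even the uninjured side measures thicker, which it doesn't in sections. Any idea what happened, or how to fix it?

The new tube almost certainly shifted your grayscale. With brighter images, the same cutoff counts more edge voxels and faint mineral as bone, inflating the knockout volumes. The uninjured side measuring thicker only on CT is the giveaway.

The cleanest fix is to rescan both groups in one session after recalibration, with identical settings and a hydroxyapatite phantom. That only works for skulls you haven't decalcified.

Otherwise, ask the facility for phantom scans from before and after the replacement. Convert each batch to mg HA/cm³ with its own calibration, then apply one density threshold. Compare the logs too, since voltage, filter, beam hardening correction or reconstruction range may have changed at the service. If reconstruction settings differ, redo both batches from the raw projections.

Without phantoms, rescale each scan using two internal references that the knockout shouldn't affect, such as the surrounding medium and molar enamel, provided neither is clipped. Avoid incisors and skull bone, since Gli1 lineage cells contribute to both. Whichever route you take, check that uninjured thickness now agrees with the sections before measuring the defects.

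Because genotype and scan date are completely confounded, treat internally rescaled volumes as supporting evidence and rest the conclusion on blinded histomorphometry at several levels. For the next cohort, hold fixed skulls in 70% ethanol and scan the genotypes together.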